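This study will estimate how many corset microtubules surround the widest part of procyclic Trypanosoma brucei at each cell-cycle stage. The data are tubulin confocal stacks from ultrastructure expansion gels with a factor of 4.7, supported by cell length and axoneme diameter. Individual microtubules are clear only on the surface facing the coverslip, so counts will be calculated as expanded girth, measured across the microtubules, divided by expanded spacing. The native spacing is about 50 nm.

Spacing will be measured directly, because the corset can expand more than the gel or axonemes. We expect about 300 nm, so using the predicted 235 nm would inflate counts by nearly 30%.

We will Fourier-transform about ten flat, single-layer patches and search 190–470 nm perpendicular to the microtubules. The dominant band must reproduce the stripes on inverse transformation, and removing it must largely erase them. Its mean and spread will set the automated window, since the expected value may vary with protocol. Each girth will then be divided by that cell's measured period.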